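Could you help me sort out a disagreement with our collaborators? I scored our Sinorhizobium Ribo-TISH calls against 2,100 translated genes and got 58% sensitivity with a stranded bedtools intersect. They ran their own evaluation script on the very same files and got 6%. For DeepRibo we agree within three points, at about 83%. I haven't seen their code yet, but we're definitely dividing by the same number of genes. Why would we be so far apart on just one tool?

You are probably using different definitions of a match. Default bedtools intersect accepts a single shared base, in any frame, while their script likely requires substantial overlap or exact boundaries. DeepRibo was trained on bacteria and tends to call whole genes, so the rule matters much less for it. Ribo-TISH depends on triplet periodicity, which is often poor in bacteria, and tends to return short ORFs inside real genes. Those would count for you and fail for them.

You can test this without their code. Run `bedtools intersect -u -s -f 0.7 -r -a genes.bed -b calls.bed` for both tools and count the rows. This requires gene and call to each cover 70% of the other. If Ribo-TISH falls toward 6% while DeepRibo barely moves, you have your explanation. View a few of the lost genes in IGV, looking for nested fragments or overlapping neighbors. Then count matches by stop codon alone and by both ends, remembering that the stop is the lower coordinate on the minus strand. Good stop agreement with poor overlap means misplaced starts, while poor agreement on both suggests out-of-frame calls.

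If the Ribo-TISH calls are full length, look at their boundary offsets from the reference. A consistent difference of one base points to a coordinate convention, and three bases at the stop means one file excludes the stop codon. Either can defeat exact matching for a single tool. Also make sure your original count used -u or unique gene IDs, since several fragments in one gene would inflate it. Failing that, send them five genes that you scored as found and ask how their script treats each.

If it is fragments, their number is the fairer measure of gene recovery, and your 58% means only that a gene was touched by a prediction. I'd agree on 70% reciprocal overlap, a practical convention that tolerates modest start differences, and report 1% and 90% alongside it. Also require a shared stop if frame matters, but don't score on stops alone, since even a tiny in-frame fragment shares its gene's stop. Rerun Ribo-TISH with --longest and alternative starts enabled before settling on its score.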